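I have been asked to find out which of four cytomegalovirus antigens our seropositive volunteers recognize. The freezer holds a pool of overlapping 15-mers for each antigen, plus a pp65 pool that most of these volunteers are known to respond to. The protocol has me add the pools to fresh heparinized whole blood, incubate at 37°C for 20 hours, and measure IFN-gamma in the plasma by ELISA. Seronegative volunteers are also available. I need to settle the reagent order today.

An IFN-gamma reading reflects recognition only if the antigen lasts long enough to stimulate the cells. In seven-day diluted whole blood, peptide pools can give almost nothing, probably because proteases destroy them, so I would order recombinant protein for that assay. Reports of the problem are preliminary and mixed, and I would check a known antigen in both formats first.

My incubation is only 20 hours, however, and peptides work well overnight. I will use the pools as planned, include medium, mitogen and pp65 controls, and subtract each volunteer's background.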